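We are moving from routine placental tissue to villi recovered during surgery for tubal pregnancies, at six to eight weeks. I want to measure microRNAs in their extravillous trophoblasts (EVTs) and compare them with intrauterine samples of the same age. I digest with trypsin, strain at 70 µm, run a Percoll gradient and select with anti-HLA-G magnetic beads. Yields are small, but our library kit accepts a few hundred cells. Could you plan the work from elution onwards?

Pick the EVTs out of the eluate under a microscope before you lyse anything. Digestion breaks the syncytiotrophoblast into multinucleated fragments, roughly 25–80 µm across. These can get through your strainer and gradient, stain weakly for HLA-G and end up in the bound fraction. Each probably carries several cells' worth of RNA, so if tubal villi break up differently, you could mistake syncytial microRNAs for an effect of implantation site.

1. Elute into about 1 mL of cold buffer and keep the tube on ice.
2. Stain a small aliquot with Hoechst and view it by bright field and fluorescence. Score several hundred objects, if you can spare them, as small cells with one nucleus or large bodies with several nuclei in one cytoplasm. Measure the diameters of both.
3. Spread the remainder thinly in a dish and collect the small cells with a micropipette. This step matters most. Picking suits your yields, since a fine strainer could lose large EVTs.
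4. Put some fragments in another tube as a syncytial reference.
5. Recount the picked cells. Seeing no fragments among n objects gives a 95% upper limit of about 3/n, or 1% for 300. Reserve some cells for HLA-G and hCGβ staining.
6. Spin at 300 × g for 5 minutes at 4°C, wash in 1 mL of cold PBS, spin again, aspirate and lyse immediately.
7. Test some of the total RNA by RT-qPCR. HLA-G and MMP2 should be high, and CGB transcripts should be far below the reference. Use VIM, CD68 and HBB to look for stromal, macrophage and erythroid carryover.

The evidence for this carryover is limited, and its extent may differ in tubal tissue. Try the handling volumes on a spare sample, then record fragment counts for every specimen in both groups.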